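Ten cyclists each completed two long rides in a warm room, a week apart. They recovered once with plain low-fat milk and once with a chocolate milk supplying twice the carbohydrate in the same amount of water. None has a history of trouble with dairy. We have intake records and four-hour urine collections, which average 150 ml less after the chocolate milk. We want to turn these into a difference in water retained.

Swallowed water, W, either stays in the body or leaves as urine, U, as sweat and breath, E, or in stool of mass S and water fraction f. Retention is therefore

R = W − U − fS − E.

Take chocolate minus plain for each rider. With W matched and E similar,

ΔR = −ΔU − fΔS.

Using urine alone sets ΔS to zero. But a larger carbohydrate load after prolonged exercise may be incompletely absorbed, even by habitual milk drinkers, and the remainder holds water in the bowel. Because ΔS depends on the drink, the crossover does not cancel it.

Here, mean ΔR = 150 − fΔS. For f between 0.75 and 0.90, the advantage disappears at about 170–200 g of extra stool per rider. Three additional loose stools of around 600 g among the ten would roughly do it.

Ask the riders about bowel movements during and after each visit, label intake minus urine an upper bound on retention, and report this break-even amount. To settle the question, repeat with every stool weighed, entering zero when there is none, and show each rider's ΔR.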